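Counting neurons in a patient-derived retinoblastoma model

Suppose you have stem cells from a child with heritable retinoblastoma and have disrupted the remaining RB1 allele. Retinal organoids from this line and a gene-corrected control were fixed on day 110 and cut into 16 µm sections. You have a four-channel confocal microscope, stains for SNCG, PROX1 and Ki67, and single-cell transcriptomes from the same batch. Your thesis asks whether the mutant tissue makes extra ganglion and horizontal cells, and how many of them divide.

The most important decision is what goes in the fourth channel. After the nuclear stain, Ki67 and one neuronal marker, give it to a cone-lineage marker.

In human retina lacking RB1, proliferating cone precursors can make SNCG and PROX1. They then pass for dividing neurons, inflating both counts and cycling fractions enough to turn a decline into an apparent increase. Another neuronal marker is uncertain protection, since these cells can also transcribe GAP43, ELAVL3 and ONECUT1/2. Staining the next section for tumor shows where the tumor lies, but cannot identify the cell you are counting.

Begin with the corrected organoids. Try RXRγ for exclusion, remembering that some normal ganglion cells express it. If it removes control neurons, try CRX or OTX2 and verify that the replacement labels the mutant's tumor cells. Then stain both genotypes, using SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells.

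Acquire z-stacks and trace each stained cell body to its nucleus. Call a cell a candidate neuron if it has the neuronal marker and lacks the cone marker. List cells with both as cone-like, and record Ki67 for each group. For every antibody and genotype, calculate two ratios:

Contamination = double-positive cells / all cells with the neuronal marker.

Cycling fraction = Ki67-positive candidates / all candidates.

Prefer antibodies with little contamination. RBPMS and LHX1 may be cleaner, but need testing. Give numbers per organoid as well, since an expanding tumor lowers other cells' percentages.

Three checks follow. Note position, because ganglion cells are mostly basal and the misleading cells gather apically. Examine cycling candidates with a panel including VSX2, because dividing progenitors can express PROX1. Finally, remove doublets from the transcriptomes, annotate clusters using many genes, and compare proportions. Where they conflict with staining, look for SNCG and PROX1 in the cycling cones.

This procedure has not been formally validated, so measure the overlap in your own line. If neurons prove scarce, they may have failed to differentiate or died before day 110.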